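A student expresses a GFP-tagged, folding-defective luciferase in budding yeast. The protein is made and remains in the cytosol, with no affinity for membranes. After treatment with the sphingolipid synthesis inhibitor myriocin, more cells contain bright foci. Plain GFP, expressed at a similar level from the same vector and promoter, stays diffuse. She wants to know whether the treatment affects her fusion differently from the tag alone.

Her comparison answers that question. A control should share the test protein's destination, and both proteins are cytosolic.

A plasma membrane protein such as α-synuclein would need more. Disrupting sphingolipid synthesis can drive even harmless membrane-anchored GFP into puncta and make it toxic while sparing soluble GFP, so specificity must then be judged against anchored GFP.

This luciferase needs no delivery to a membrane. She should score the fraction of cells with foci for each construct, subtract the untreated fraction from the treated one, and compare those increases across independent cultures.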